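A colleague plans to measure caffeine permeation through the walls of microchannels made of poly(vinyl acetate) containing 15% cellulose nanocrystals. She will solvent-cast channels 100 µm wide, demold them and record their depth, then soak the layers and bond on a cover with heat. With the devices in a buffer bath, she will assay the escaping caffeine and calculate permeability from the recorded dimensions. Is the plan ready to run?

Press each dried film on its mold at 90 °C for one hour before demolding. Her cast-only channels will look deeper at first, but they retain only about a quarter to half of that depth once soaked and bonded. Her calculation would therefore use the wrong wall area and residence time, and the devices would be much harder to perfuse. Pressed channels hold their shape through assembly. The 100 µm width can stay for this bath experiment, although a cortical implant would call for 50 µm. She should add the pressing step and take her dimensions from bonded cross-sections.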